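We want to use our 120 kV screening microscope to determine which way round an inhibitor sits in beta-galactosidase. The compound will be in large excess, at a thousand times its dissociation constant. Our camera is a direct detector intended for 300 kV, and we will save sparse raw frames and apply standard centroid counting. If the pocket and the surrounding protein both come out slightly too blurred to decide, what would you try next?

Poor occupancy would be the obvious suspect, but at that concentration the site should be saturated.

Blur shared by protein and ligand sends me back to something common to both, namely the assumption that each detected blob began at its centre of gravity. Think of a comet: average all its light and you get a point somewhere behind the head. Any measurement with a one-sided tail is open to the same mistake.

On a camera like yours at 120 kV, large electron events seem to have a bright head near the entry point and a weak tail, probably caused by backscatter. Centroids scatter those counts around their proper positions, eroding the fine detail that distinguishes your two poses. You might decide that the inhibitor binds both ways when it does not.

I would recount before collecting more. For events spanning five or more pixels, even the brightest pixel does clearly better than the centroid, but the best choice is to split the single count equally over the footprint. An eight-pixel event thus puts one eighth in each pixel. Leave smaller events at their sub-pixel centroids.

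This has been established on just one camera model, so check that signal-to-noise rises against your original counting with alignments held fixed. Expect a modest gain in resolution, which may be enough for a borderline pose. If the check is favourable, take the recounted movies through the whole pipeline again, beginning with motion correction, before judging the pocket.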